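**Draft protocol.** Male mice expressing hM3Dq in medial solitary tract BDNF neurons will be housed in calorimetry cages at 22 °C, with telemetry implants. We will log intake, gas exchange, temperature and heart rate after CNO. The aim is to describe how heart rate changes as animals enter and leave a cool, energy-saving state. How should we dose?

**Comments.** Strong stimulation can change an animal's whole condition, which misleads when the consequences are attributed to one function. With these neurons, 1 mg/kg probably pushes mice towards torpor, so appetite and fuel claims need a dose near 0.03 mg/kg that spares temperature and expenditure. Here, however, the suppressed state is the subject, and such a dose would remove it. The routine dose is appropriate.

1. Acclimate for three days, then record three baseline days.
2. Give 1 mg/kg CNO or vehicle, including the usual receptor-negative controls.
3. Align heart rate with the fall and recovery of temperature and expenditure, describing the state as torpor-like.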